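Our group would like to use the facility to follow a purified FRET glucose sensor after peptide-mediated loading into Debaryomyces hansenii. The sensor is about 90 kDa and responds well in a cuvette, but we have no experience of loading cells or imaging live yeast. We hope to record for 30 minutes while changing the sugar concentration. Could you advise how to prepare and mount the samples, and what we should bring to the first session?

I'd mount the cells on concanavalin A in a glass-bottomed flow channel, and use the first session to establish whether the sensor gets inside. Leave the wall on, since digestion makes cells fragile and the peptide reagent Xfect carries much larger proteins into some intact yeasts. D. hansenii and other peptides may differ, so treat these conditions as starting points.

Grow the cells in YPD at about 25°C to early log phase, below an OD600 of 1. Buffer and growth phase affect uptake, so compare salt-free 10 mM MES, pH 6.0, with PBS, and try mid-log cells too. Check that the sensor still responds after an hour in each buffer. Mix it with Xfect, or a 10 to 20-fold molar excess of a Pep-1 type carrier, for 30 minutes, then incubate with cells for an hour at 1 to 2 µM sensor. Wash three times gently in glucose-free buffer.

Coat the glass with 1 mg/mL concanavalin A, rinse, and let the cells settle for 15 minutes. Test attachment under flow beforehand, because glucose competes for concanavalin A. Polylysine is the alternative. An open glass-bottomed dish with careful pipetting also works for a few slow changes.

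Bring freshly loaded cells, unloaded cells for autofluorescence, cells given sensor without peptide, and a viability dye such as propidium iodide. We'll also need free sensor with and without saturating glucose to check the response on the microscope. Bring about 20 mL each of glucose-free buffer and several glucose concentrations, all matched for pH and osmolarity, and send the fluorophore names and cuvette titration ahead so the filters can be checked.

First look for diffuse cytoplasmic signal in live cells on a confocal section, as puncta may be sensor trapped in endosomes. A bright rim suggests wall-bound sensor, which will respond convincingly to external glucose, so check that the signal survives 1% trypsin in PBS for five minutes at 37°C, and that your cells tolerate this. Then record donor and FRET emission every 10 to 15 seconds at low power with focus lock, allowing five minutes of baseline and ending with a washout. Run one recording at constant glucose to measure bleaching.

If loading fails, try electroporation or partial Zymolyase digestion with 1 M sorbitol throughout, or express the sensor from a gene recoded for this yeast's unusual codon assignment.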